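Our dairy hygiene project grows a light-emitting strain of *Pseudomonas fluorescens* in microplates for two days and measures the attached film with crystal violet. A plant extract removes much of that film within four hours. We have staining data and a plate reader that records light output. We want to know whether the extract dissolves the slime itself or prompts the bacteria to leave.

**Retesting on reversibly arrested films**

1. Expose established films to 0.5–10% (w/v) sodium azide in assay medium, alongside untreated wells. Preservative doses can leave cells responsive, making a cellular effect look chemical.
2. Read luminescence every 15 minutes overnight. Choose the lowest dose and shortest pretreatment that hold it at background. *Salmonella* biofilms in dilute broth need about 6% for 2 hours, but that figure has narrow support and may not suit *Pseudomonas*.
3. Pretreat, then apply extract or vehicle, each with and without full-strength azide. Arrest lasts only while azide remains. Confirm continued darkness on a parallel plate.
4. Stain at 2 and 4 hours. Divide blank-corrected extract absorbance by its matched vehicle value, and check that azide alone preserves biomass.
5. Compare the arms. Removal that stops in azide and returns after washout supports a cellular response. Removal from dark wells suggests direct action. If neither disperses, check viability and extract activity.

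These azide quantities can kill. Weigh them in a fume hood, and rinse wells before adding acid, which releases toxic hydrazoic acid.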